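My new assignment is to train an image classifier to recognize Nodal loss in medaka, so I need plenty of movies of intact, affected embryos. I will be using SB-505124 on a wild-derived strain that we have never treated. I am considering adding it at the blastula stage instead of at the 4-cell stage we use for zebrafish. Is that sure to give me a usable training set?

Medaka dosed with a Nodal inhibitor before blastula can disintegrate, which would leave my classifier nothing to learn from. But no, waiting is no guarantee. The little evidence available comes from Cab, the cause is unsettled, and my strain may tolerate a different dose or timing. A blastula start is still the best first try. I will give a small batch 7.5 µM at stage 11, beside solvent controls, and scale up only if treated embryos reach 45 hours intact with somite loss, nervous system defects and frequent cyclopia.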